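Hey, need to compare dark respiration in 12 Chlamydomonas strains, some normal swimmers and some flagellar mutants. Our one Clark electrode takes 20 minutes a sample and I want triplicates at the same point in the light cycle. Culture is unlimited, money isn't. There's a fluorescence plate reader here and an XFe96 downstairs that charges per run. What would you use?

I'd use the plate reader with a phosphorescent oxygen probe, such as MitoXpress Xtra, in sealed wells. All 36 samples fit in one run, and cells count whether they swim or sink. The XFe96 measures only about 2 µL at the well bottom, so mutants that settle could falsely appear to respire faster.

First check that your reader does time-resolved fluorescence, at roughly 380 nm excitation and 650 nm emission, because the delay removes chlorophyll background. Then pilot one swimmer and one mutant at 1, 3 and 6 million cells/mL, checking both against the Clark electrode.

For the comparison, use three independent mid-log cultures per strain in the same medium. Dark-adapt for 20 to 30 minutes, load aerated suspensions, seal without bubbles and read every two minutes for 30 to 45 minutes at growth temperature. Include cell-free medium for air saturation and fresh sodium sulfite for zero oxygen. Convert to oxygen concentration, fit the early linear slope and normalise to cell number and protein, since flagellar mutants often clump and count badly.

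If the reader isn't suitable, run six Clark samples a day in the same two-hour window for six days, randomising the order. That costs almost nothing. I'd pay for the XFe96 only if you need inhibitor injections and can stick every strain down equally well.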